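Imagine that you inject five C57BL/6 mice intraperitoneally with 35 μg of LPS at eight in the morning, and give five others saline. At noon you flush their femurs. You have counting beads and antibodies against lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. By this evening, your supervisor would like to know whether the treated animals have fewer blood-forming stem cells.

Most of you would swap Sca-1 for CD201, knowing that inflammation can induce Sca-1. But by noon the stem cells have lost much of their CD201, so you would report cells missing that are still there. Count Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells against your beads in both groups, because that total appears stable this early. Then report CD201 within the gate as its own result. Fewer positives, more negatives and the same total indicate changed expression. The evidence for stability is thin, so run a time course before changing the conditions.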